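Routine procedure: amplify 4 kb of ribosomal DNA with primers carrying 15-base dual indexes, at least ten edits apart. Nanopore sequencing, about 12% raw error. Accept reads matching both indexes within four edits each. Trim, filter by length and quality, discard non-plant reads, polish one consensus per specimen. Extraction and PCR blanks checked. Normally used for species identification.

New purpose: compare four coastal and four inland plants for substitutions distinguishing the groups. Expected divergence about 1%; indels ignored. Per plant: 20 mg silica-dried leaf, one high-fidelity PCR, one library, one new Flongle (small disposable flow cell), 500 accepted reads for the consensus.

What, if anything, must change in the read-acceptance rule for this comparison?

The acceptance rule matters to this comparison if it puts one plant's reads into another plant's consensus or selects reads in a way that biases the bases called. At 1% divergence, the groups differ at about 40 of 4,000 positions, while each raw read carries about 480 errors. A misassigned read would therefore be hard to recognise, and the non-plant filter would not remove it.

Indexes at least ten edits apart cannot both lie within four edits of the same observed sequence. A wrong match requires at least six errors in a 15-base index, directed towards another valid index, and both ends must pass. More decisively, each plant has its own PCR, library and new flow cell. There are no pooled plants to confuse and no reads left from an earlier run. Contamination before indexing would acquire the correct indexes and pass any threshold, so it is a matter for the blanks already checked.

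The rule could also affect yield or allele representation. At 12% error, an index carries 1.8 errors on average. Treating errors as independent, about 97% of indexes have four or fewer, so about 95% of reads with both indexes present pass. A limit of two edits would cut this to roughly 54%. The indexes lie outside the compared sequence, so matching them should not favour either allele, and read quality is already filtered separately.

The remaining question is whether the accepted reads can resolve substitutions. With 500 reads, a position should have about 440 correct calls against 60 errors, making random error negligible in the consensus. High-fidelity PCR errors should likewise remain a small minority at any site. Systematic basecalling errors or variation among ribosomal repeats could make individual positions ambiguous, but both occur in correctly indexed reads, so stricter index matching would remove neither.

Nothing in the read-acceptance rule needs to change. The comparison should proceed with both indexes required to match within four edits each.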